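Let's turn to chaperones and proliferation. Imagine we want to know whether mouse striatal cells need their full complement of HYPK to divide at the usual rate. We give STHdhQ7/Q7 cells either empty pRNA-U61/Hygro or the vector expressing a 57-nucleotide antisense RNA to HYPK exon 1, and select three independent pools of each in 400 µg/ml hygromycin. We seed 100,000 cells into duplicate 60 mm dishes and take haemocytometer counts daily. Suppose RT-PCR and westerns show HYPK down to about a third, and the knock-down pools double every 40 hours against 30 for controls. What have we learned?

Let's imagine that our conclusion turns out wrong despite good westerns and agreeing pools, and ask what those checks could have missed.

One candidate is the antisense RNA itself. Empty vector matches the plasmid and hygromycin exposure, but makes no comparable transcript, and all three knock-down pools would share any off-target effect. Could ours silence something else? It would need substantial complementarity to another RNA, or processing into small guides, and that target would have to limit growth. A 57-base-pair duplex could also engage double-stranded RNA sensors, but we are expressing a single strand, so the amount of duplex should be limited by its target. These routes are possible, but less likely than an effect of the protein we know has fallen by two thirds. HYPK works with the NatA complex on nascent proteins, so a modest growth cost makes sense. Independent pools also make an integration accident unlikely.

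The other blind spot is the count, which measures births minus losses. Doubling times of 30 and 40 hours give net growth rates of about 0.55 and 0.42 per day. We could get that whole gap with normal division if roughly an extra 13% of cells died or detached each day. That much death would probably leave noticeable floating cells, though we could discard them when rinsing the dishes. Some contribution is plausible when we deplete a chaperone, so we should count the floaters and check viability.

We have learned that this knock-down reproducibly lowers net growth rate by about a quarter, and the likeliest reading is that these cells need normal HYPK levels to proliferate at their usual pace. To make the attribution firm, we would rescue with an antisense-resistant HYPK construct. Before claiming a longer cell cycle specifically, we would measure division times alongside cell death.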